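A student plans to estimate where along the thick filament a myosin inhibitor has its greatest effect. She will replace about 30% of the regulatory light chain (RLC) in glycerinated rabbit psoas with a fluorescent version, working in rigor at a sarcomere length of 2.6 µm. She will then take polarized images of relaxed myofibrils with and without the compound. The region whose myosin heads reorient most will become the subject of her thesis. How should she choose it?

**Question 1. Can she choose the region with the largest change in fluorescence?**

No. A polarized signal depends on the amount of probe as well as its orientation, so the same reorientation produces a larger change where there is more label. Partial exchange in rigor leaves RLC brightest in the P-zone, near the filament's center, just as it leaves troponin C brightest in the I-band. She could therefore select the center even if the inhibitor acted equally everywhere.

**Question 2. How can she establish where her label is?**

Laboratories differ in the patterns they find, so she must check her own myofibrils. She should note sarcomere length during exchange, measure the microscope's point spread function (PSF), and convolve a uniformly labeled sarcomere model with it. Blurring matters because a PSF near 500 nm wide merges the two P-zones and dims the tips even when labeling is even. If total intensity matches the prediction, she can keep label density ρ uniform. Otherwise, she should fit one density per zone.

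**Question 3. Which quantity should decide the thesis topic?**

She needs P2 = (3⟨cos²θ⟩ − 1)/2, with θ the probe's angle to the filament axis. She obtains it from the four combinations of parallel and perpendicular excitation and emission. It is normalized for intensity and largely insensitive to this uneven labeling, although it describes only labeled molecules.

Because blur mixes adjacent zones, she should fit each condition with observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], where ⊗ is convolution. The fit should allow nonspecific binding, initially 10% and adjustable. Sarcomere averages should resemble whole-fiber values, but that cannot verify any single zone. If she needed zonal densities, she should confirm that the ranking also holds with uniform density. She should choose the zone whose fitted P2 consistently changes most.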